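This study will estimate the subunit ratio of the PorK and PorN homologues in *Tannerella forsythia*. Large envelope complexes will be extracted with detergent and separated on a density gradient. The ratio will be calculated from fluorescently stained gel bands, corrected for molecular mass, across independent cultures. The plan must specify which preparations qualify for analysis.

Co-migrating proteins would distort the ratio. In one *Porphyromonas gingivalis* strain, OmpA-like proteins swamp PorK/N under a lysozyme-first protocol, whereas rings dominate after post-lysis digestion and washing. This is untested for *Tannerella*, so we will first check its bands by mass spectrometry. If similarly contaminated, a small portion will be detergent-lysed, clarified, pelleted at high speed, digested with lysozyme at 37 °C in detergent, salt and EDTA, and re-pelleted. Equal proportions of both pellets and the final supernatant will be compared. We will adopt the treatment only if it releases contaminants while both subunits remain pelleted and full-length.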